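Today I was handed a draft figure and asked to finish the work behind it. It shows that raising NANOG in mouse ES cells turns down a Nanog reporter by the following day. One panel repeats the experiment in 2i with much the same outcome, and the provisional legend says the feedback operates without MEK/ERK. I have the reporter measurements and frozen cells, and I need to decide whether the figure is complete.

That legend assumes 2i silenced ERK overnight, and nothing in the figure shows it. With CHIR99021 in the medium, I should expect phospho-ERK to be back some 8 hours after feeding, even under 1 µM PD0325901 and before NANOG is raised. The missing panel is serum/LIF plus PD alone, which should keep ERK quiet and remove the feedback.

I will thaw cells and give them two passages in serum/LIF with neither drug, 1 µM PD, 3 µM CHIR, or both. Each medium needs an induction check and its own uninduced partner. I will plot 1 − (induced/uninduced) from background-subtracted medians over three biological repeats.

Because labs do not all agree about the rebound, the figure also needs our own phospho-ERK and total ERK blot. It will show PD beside 2i at 1, 4, 8, 12, 16 and 24 hours after fresh medium.

If the feedback comes and goes with phospho-ERK, I will reverse the legend, after corroborating it with 2 µM SU5402 in CHIR-free medium. The current wording survives only if feedback continues with ERK demonstrably off throughout.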